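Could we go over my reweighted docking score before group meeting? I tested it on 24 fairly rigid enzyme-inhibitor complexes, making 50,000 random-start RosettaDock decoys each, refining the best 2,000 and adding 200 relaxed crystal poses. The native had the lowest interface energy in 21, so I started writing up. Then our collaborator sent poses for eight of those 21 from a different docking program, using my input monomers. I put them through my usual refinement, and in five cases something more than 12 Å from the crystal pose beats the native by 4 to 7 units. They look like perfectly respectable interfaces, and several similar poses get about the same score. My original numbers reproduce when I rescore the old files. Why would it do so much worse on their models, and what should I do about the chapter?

Most likely their program found false minima in your score that your search never reached. The crystal poses were handed their minimum, whereas random starts must land within a few ångströms of a competing one, so 21 of 24 is probably optimistic.

First check that both sets have identical atoms, refinement and interface energy calculations. Then refine the natives, rebuilt from your input monomers, and the rival poses equally hard, say 200 runs each. If the gap closes, it was uneven refinement. If it survives, the score is at fault.

For the chapter, get their poses for all 24. Search the remaining passes with low-resolution replica-exchange docking in RosettaScripts, which lets the partners repeatedly bind and unbind. Pool and refine everything, and compare your weights with the defaults. Count a pass, provisionally, only if independent runs populate the same basins and the native stays clearly lowest. Report the old and new results, since the dependence on sampling is a useful finding. If you refit against these decoys, test on held-out complexes with a fresh search.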